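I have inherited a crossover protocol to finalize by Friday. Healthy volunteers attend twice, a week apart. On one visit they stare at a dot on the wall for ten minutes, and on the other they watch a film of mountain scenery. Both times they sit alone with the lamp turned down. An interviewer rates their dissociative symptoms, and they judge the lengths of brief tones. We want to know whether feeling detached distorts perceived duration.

Ordinarily I would subtract each person's film visit from their dot visit and call the remainder the effect of dissociation. But that assumes the film does nothing. Solitary, passive viewing in low light can raise absorption in anyone, and depersonalization/derealization (DPDR) in people of average or high trait dissociation. Using people as their own controls won't rescue me. If they become detached on both visits, I subtract away part of the effect I want.

The essential change is to give the control visit some mental work. I'll display a factual article on the history of pottery and say, "Please read this article until I ask you to stop." The room, lamp, and ten minutes stay the same. The film survives only if we can afford a third visit, and I'll counterbalance the order.

Trait dissociation gets measured on a separate day beforehand, where staring can't color the answers. At each visit, the interviewer will obtain separate DPDR and absorption ratings at baseline, after the ten minutes, and after the tones. The tone task must be prompt and brief, since the state can fade within about ten minutes.

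I'll model the ratings as condition × time × trait, adding visit order and accounting for repeated measures. With three visits, my contrasts will be reading against dot and film together, then film against dot.

For average and high scorers, I expect DPDR to climb with the dot and the film but move little with reading. Their absorption will probably rise everywhere. Low scorers may report no detachment.

The case for reading is still thin, and I'm extending it to a different procedure. So I'll estimate the reading visit's own change at low, average, and high trait levels. If DPDR rises there too, similar tone judgments across visits won't tell me that detachment has no effect.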